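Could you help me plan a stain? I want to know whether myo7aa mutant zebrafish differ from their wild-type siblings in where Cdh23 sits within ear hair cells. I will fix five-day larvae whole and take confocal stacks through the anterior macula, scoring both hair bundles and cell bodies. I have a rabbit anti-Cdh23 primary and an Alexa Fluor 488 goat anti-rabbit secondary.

Replace that secondary. It shows Cdh23 in bundles but leaves cell bodies blank even in wild type, so you would miss the drastic reduction in mutant cell-body staining. Amplify as follows.

1. Fix for 48 hours in PBS containing 4% paraformaldehyde, 4% sucrose and 0.15 mM CaCl2. Wash, permeabilize for 9 hours in PBS with 5% Tween-20, and refix for 20 minutes.
2. Block for at least 2 hours in PBST (PBS, 0.01% Tween-20) containing 10% each of goat serum and BSA.
3. Apply primary at 1:500 overnight at 4°C. Give five 30-minute PBST washes, refix for 20 minutes, rinse and reblock.
4. Apply biotinylated secondary at 1:250 overnight at 4°C, and repeat those washes.
5. Premix Vectastain Elite A and B (avidin-biotin-peroxidase), each 1:100 in block, for 20 minutes. Apply for 25 minutes, then give at least four 5-minute washes.
6. Develop for 20 minutes in fluorescent tyramide, 1:50 in prewarmed amplification buffer. Stop with cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, then wash.

Brightness will not give you a fold change in protein. Develop both genotypes identically, and score cell bodies apart from bundles.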